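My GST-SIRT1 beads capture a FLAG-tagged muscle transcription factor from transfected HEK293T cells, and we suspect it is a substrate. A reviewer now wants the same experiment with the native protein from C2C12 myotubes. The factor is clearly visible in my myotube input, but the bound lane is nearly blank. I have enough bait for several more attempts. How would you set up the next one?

The usual response is to extract harder or load more lysate, but that may only supply more protein in a form that binds poorly. Myotube sirtuins may have deacylated the factor before harvest, with no effect on its input band. Overexpression can perhaps outrun that activity, so your FLAG result does not validate the myotube preparation.

Change the culture step first. Expose myotubes to 10 mM nicotinamide for their final 24 hours, keep matched vehicle dishes, and watch cell health. Supplying inhibitor only at lysis is too late to rebuild the modification.

Lyse cold in buffer containing 1% NP-40 and protease inhibitors. Rotate about 500 µg of each lysate with 30 µg of bait overnight at 4°C without added NAD⁺, including GST-only controls. Wash five times and normalize each bound band to its own input, because treatment may alter expression.

This approach rests on one enzyme and substrate pair, so verify it in your cells. Immunoprecipitate the factor from parallel samples lysed with 10 mM nicotinamide and 1 µM trichostatin A, and probe for several acyl groups, including acetyl and propionyl. Better capture would support a substrate relationship, although proof requires a direct deacylation assay.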